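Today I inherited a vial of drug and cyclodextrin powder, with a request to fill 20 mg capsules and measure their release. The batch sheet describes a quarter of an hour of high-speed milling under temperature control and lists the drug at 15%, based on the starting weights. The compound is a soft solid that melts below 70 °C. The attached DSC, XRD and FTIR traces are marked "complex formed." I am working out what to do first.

A powder that has lost much of its drug can give nearly the same traces as a good complex. A vanished melting peak, faint reflections and a shifted band therefore tell me little about content. Temperature control doesn't settle it either, because the balls still heat and shear whatever they hit. If a third were gone, I would see release level off at two-thirds and wrongly blame solubility.

So I'll start with HPLC on several extracted portions, and make up an unmilled blend to test my extraction. Intact drug over powder mass gives me the loading. That loading over 0.15, corrected for moisture, gives recovery, and 20 mg over the loading gives my fill weight.

If I come up short, I'll extract longer and ask for equipment rinses. A big loss would make me propose spray-drying or freeze-drying, as heavier capsules would carry any degradants too. I have no evidence yet that this particular drug suffers, so 15% may hold. Either way, I'll reconcile released and residual drug with the assayed dose.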